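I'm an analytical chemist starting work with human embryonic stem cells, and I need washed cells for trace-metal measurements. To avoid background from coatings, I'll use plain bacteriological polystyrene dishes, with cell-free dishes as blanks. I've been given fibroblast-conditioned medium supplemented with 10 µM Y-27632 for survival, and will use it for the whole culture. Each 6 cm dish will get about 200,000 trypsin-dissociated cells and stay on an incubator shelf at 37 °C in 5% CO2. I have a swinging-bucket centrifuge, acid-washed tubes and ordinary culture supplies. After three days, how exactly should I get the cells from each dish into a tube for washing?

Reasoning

My first thought is that dissociated embryonic stem cells on untreated polystyrene should form floating aggregates, which could simply be pipetted off and spun down. That assumes the surface stays bare, though. Fibroblast-conditioned medium carries secreted matrix proteins, including fibronectin, and these can adsorb to hydrophobic plastic. The medium could therefore coat the dish during culture, although abundant albumin will compete for the surface.

Y-27632 also does more than keep cells alive. By relaxing actomyosin contraction, it helps them attach and spread on marginal substrates. Here it is present throughout, the dishes are stationary, and the modest seeding density gives cells time to meet the plastic before they meet each other. Trypsin damage should be repaired well within three days. I therefore think substantial attachment is more likely than not, and collecting only the medium could leave much of the sample behind.

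How should I release attached cells? EDTA would strip metals, while trypsin adds a reagent background and digests surface proteins. Scraping ruptures some cells, but that matters less if most washing happens beforehand and the scraping liquid stays with the sample.

I would plan for an adherent harvest, first swirling each dish under a microscope to see what moves. Transfer the medium to an acid-washed tube and spin at about 200 g for five minutes to recover any floaters. Meanwhile, gently rinse the dish three times with cold, metal-clean, chelator-free isotonic buffer. Scrape into 1 mL with an acid-rinsed plastic scraper, transfer to a second tube, add a 1 mL dish rinse, and confirm that the plastic is clear. Wash the floater pellet twice, combine it with the scraped suspension, and digest everything without discarding more liquid. Give the blanks the same three days in medium and the same scraping, since the adsorbed protein can hold metals too.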